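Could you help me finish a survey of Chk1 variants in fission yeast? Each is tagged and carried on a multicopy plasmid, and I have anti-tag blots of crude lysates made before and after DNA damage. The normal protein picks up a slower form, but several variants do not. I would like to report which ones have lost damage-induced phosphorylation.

Treat those variants as unresolved, because weak phosphorylation can leave no visible shift even while wild type shifts nearby. Immunoprecipitate through the tag from about 10 mg of protein, using damaged and undamaged cultures and phosphatase inhibitors. Include wild type, S345A and empty vector. Split each precipitate between a phospho-S345 blot and a tag blot. Any reproducible induced phospho-specific band counts as positive. Report "no detectable S345 phosphorylation" only when that band is missing despite recovery comparable to wild type, a wild-type response and blank negative controls.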